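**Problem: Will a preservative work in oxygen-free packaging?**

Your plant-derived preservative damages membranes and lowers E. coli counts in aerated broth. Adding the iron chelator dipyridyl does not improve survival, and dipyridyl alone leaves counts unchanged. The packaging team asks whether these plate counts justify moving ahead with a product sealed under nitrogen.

Measure killing without oxygen before advising the team. Compare aerobic and anaerobic cultures without chelator, using anaerobic starters and oxygen-purged medium for the latter. Confirm that an obligate aerobe fails to grow. Record counts and fluorescence from the radical probe hydroxyphenyl fluorescein (HPF).

**Why the existing counts fall short:** Failed rescue does not establish oxygen independence. Combined with a membrane-active agent, an otherwise harmless dose of dipyridyl can raise the radical signal, break more DNA and kill more cells. Findings differ among compounds, and some show protection, so check yours.

**How to check:** Cross solvent and preservative with 0, 250 and 500 µM dipyridyl in at least three independent cultures. Measure HPF by flow cytometry, with unstained controls. Calculate log10(count without preservative / count with preservative) at each dose. Unless the chelator lowers the signal in preservative-treated cells, failed rescue is inconclusive.

**What to decide:** If anaerobic killing is undiminished, reactive oxygen is not required, and you can advance to tests in the packaged food. If killing weakens, reassess the preservative for that package.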